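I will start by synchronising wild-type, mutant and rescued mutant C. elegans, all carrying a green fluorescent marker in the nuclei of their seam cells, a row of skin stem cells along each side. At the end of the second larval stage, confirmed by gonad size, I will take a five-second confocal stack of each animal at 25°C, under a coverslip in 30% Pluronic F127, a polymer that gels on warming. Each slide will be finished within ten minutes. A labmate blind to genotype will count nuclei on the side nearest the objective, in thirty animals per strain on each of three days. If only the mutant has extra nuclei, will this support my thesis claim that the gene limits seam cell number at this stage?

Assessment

Seam cell number changes during the second larval stage. An early symmetric division raises the count from ten to sixteen per side, and an asymmetric division follows, whose anterior daughters mostly fuse with the surrounding hypodermis. Those daughters inherit fluorescent protein and could briefly pass for extra seam cells. By the end of the stage, however, several hours have elapsed, and fusion has allowed their marker to disperse into a much larger syncytium. The chosen time falls in the interval before the next round of divisions.

A mutant that develops at a different rate could still be caught at another point in that cycle if animals were picked by the clock alone. Confirming stage by gonad size addresses this, because it supplies a reference outside the seam. If the seam has extra cells when the gonad says late second stage, that is the phenotype being claimed, whichever lineage change produced it.

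The animals also remain alive in the gel, where they lack food and may experience osmotic stress or reduced oxygen. To add a nucleus, such stress would have to drive a cell through a division cycle, which takes far longer than ten minutes. Mature fluorescent protein is stable for hours, so existing nuclei should not disappear either. Residual movement could record one nucleus twice, but the gel is set at 25°C, the stack lasts only five seconds, and any slight drift should be small compared with the spacing between nuclei. Counting the near side also avoids the dimmer signal from deeper tissue.

Extra nuclei in the mutant alone, seen consistently across the three days, would support the thesis claim with good confidence. Rescue ties the difference to the gene, and blind counts of ninety animals per strain are ample for a trait that normally varies so little. The experiment should go ahead as planned.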